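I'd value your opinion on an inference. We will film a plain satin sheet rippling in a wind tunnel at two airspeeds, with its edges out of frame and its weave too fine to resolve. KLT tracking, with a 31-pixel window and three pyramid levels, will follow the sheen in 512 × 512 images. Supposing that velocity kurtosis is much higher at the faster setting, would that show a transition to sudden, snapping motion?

Your images will consist of many similar features that continually bend, merge and vanish. Under those conditions a tracker can lose one feature and carry on with another, probably because the original has changed enough for a neighbour to fit better. Coarse pyramid levels allow that neighbour to be quite distant.

With no weave or edge visible, the glossy folds are all that your tracker has, much like ripples on water, where these settings can produce large false jumps. Kurtosis is very sensitive to rare large values. If faster air reshapes the folds more quickly, it could simply cause more mismatches, and you would report a tracking failure as a mechanical transition. That is unproven for fabric, but it leaves your inference open.

To test it, analyse both airspeeds with the settings suggested for water. Increase the window to about 129 × 129 pixels so that it takes in many folds together, even though instinct says to shrink it on a deforming sheet. Drop to one pyramid level, and set the forward-backward threshold near 8 pixels, because a strict one may reject most trajectories. Compare this with windows of 65 and 31 pixels. A large window also smooths real motion, so a fall in kurtosis alone won't decide the matter. Inspect the spikes frame by frame, and count them as snaps only if the tracked point stays on the same fold.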